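Picture a peptide with four sites that trypsin has failed to cut. Such fragments are common after a quick, heated digestion, and the mass spectrometer records them. But tell the search software to allow only two missed cuts, and the right sequence is never even a candidate.

Or picture a fragile immune cell from a mouse tumour, passing a minute proton current. A little electrical leak displaces the voltage at which that current seems to change direction. Insist on the textbook voltage and you would probably discard a valid recording. Peptide and current are both real, but each lacks a trait that somebody made compulsory.

Let's move to the seabed.

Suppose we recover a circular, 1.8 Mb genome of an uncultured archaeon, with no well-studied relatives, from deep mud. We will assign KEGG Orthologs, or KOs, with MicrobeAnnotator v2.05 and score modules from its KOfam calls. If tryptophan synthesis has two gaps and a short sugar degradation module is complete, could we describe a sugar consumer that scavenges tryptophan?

What have we made compulsory? Close resemblance to known examples, which a remote relative may lack while doing the same job. The bit score threshold stands where the two-cut limit and the textbook voltage stood. I would suspect that those gaps hide divergent enzymes.

As for the sugar, no analogy would warn you. It happens that some profiles carry no threshold, and this annotator accepts their hits regardless of score or e-value. That module could rest on a meaningless match.

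So strike out those KOs, reinstating only hits that equal or beat the profile's lowest-scoring source sequence. Then examine unfiltered hits for each unassigned protein, allowing half the threshold and e-values no higher than 1e-5. If they name different KOs, leave it unassigned. If they name just one, accept it provisionally and recalculate. This recipe comes from bacteria, so check the deciding archaeal genes through alignments, domains and their neighbours.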